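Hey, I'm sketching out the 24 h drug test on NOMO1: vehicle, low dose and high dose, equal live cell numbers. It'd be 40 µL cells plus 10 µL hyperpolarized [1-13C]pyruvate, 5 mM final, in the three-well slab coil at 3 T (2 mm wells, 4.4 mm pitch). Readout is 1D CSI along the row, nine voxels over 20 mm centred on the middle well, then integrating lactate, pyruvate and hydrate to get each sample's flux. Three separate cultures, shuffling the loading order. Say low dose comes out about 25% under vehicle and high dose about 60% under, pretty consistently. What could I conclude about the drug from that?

CSI separates signals within a shared coil by encoding their position with gradients. Nine voxels over 20 mm gives about 2.2 mm each, so your wells sit at the centres of voxels three, five and seven, with an empty voxel between neighbours. With so few encoding steps there is some ringing, which could mix wells, but each neighbour lies around a null of the response. I'd estimate leakage of roughly a few percent at most. That is far too little to produce drops of 25% and 60%, and shuffling the order keeps any position effect from tracking dose.

So you could conclude that 24 hours of drug lowers pyruvate-to-lactate conversion in NOMO1 cells in a dose-dependent way. Since you load equal live cell numbers, this is less conversion per surviving cell. The flux depends on pyruvate uptake, LDH activity, NADH supply and lactate pool size, so those are where to look next for how the drug does it.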